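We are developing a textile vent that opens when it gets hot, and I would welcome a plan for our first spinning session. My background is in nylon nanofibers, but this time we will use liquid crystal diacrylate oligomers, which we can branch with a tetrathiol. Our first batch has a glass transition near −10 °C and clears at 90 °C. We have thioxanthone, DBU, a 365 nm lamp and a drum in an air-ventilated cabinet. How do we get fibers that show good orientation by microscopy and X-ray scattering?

Collect on a drum warmed to about 50 °C, and arrange everything else so that the fibers gel quickly. Nylon solidifies as it dries, whereas your oligomer remains soft until it is crosslinked. Keeping it cool seems a sensible way to preserve the order created by spinning, but warming apparently gains more through faster curing than it loses through faster relaxation.

First, make the material spinnable by branching short precursors, because lengthening linear chains leaves fewer reactive ends per gram. Keep R = 2 × (moles of tetrathiol)/(moles of diacrylate oligomer) below 0.5. Dissolve the product at about 0.3 g/mL in chloroform. For each gram of oligomer, add 80–160 mg of thioxanthone and 120–200 mg of DBU.

Second, heat the drum surface with an infrared lamp while holding the cabinet near 26 °C. Spin at a surface speed of about 8 m/s under 0.4 W/cm² of UV. Measure the clearing point of each new uncured batch and stay beneath it.

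Third, repeat the run with the infrared lamp off. Heating has limited, qualitative support, and neither the size of its benefit nor the ideal temperature is established.

Fourth, wash both mats in dichloromethane to remove uncured material. Use electron microscopy to see whether the fibers stayed separate, and polarized microscopy to see whether the mesogens stayed aligned. If either disappoints, investigate slow curing before you consider a chiller.

Fifth, tune the movement by changing precursor length. The theoretical crosslink density is (4 − 3R)/(2Mn + RM), with Mn the precursor molar mass and M that of the tetrathiol. Begin your search near 1 mmol/g. Too few crosslinks let the alignment fade, while too many will leave your vent nearly motionless.

Finally, look for a Hermans orientation factor of around 0.5–0.7 by X-ray scattering. Heat and cool an unloaded strip several times to confirm that it moves reversibly at the temperatures your vent requires.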